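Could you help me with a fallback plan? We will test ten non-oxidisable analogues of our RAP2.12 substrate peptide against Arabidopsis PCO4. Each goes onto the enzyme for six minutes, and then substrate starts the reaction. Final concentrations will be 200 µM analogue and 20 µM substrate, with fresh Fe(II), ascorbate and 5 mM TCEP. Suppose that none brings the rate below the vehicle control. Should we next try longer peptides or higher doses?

Many people would first blame substrate lost as disulfide, but that much TCEP should keep it reduced.

Consider instead which molecule reaches the enzyme first. Yours spends several minutes binding an imitation substrate without turning anything over. A head start is meant to help slow binders, but it can also leave a protein in an altered state that lingers once the real substrate takes over.

PCO4 may undergo such an alteration, in a way that favours catalysis. Preincubation with unreactive mimics can push rates to several times the matched control, probably by inducing a more active conformation. Each of your analogues could therefore be competing with substrate and speeding up the enzyme, while the vehicle wells experience neither effect. Even a real inhibitor can come out as an activator, and you would be redesigning a series that you had not fairly tested.

So try the same ten peptides at the same dose in a different order, and preferably make that your first screen. Prepare a double-strength enzyme mix with Fe(II) and ascorbate, and a double-strength substrate mix with TCEP and the analogue. Hold them apart for six minutes at 25 °C, then combine equal volumes. Run preincubation alongside as its own condition, with vehicle and an unrelated peptide in both arrangements.

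Such mimics may still inhibit poorly, and some enhancement can survive simultaneous addition, so an unchanged rate does not rule out binding. Pursue any analogue that, added with substrate, lowers the initial rate by more than the control scatter, and confirm it with a dose-response in that same order.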